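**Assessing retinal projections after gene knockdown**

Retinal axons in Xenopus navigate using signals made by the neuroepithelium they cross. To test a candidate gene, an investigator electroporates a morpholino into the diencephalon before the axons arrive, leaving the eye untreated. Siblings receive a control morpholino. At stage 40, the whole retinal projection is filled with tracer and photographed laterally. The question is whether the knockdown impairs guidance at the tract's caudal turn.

Such images arise from many overlapping axons, each of which negotiates the turn or fails to. When cues weaken, a large subset may stop while the remainder follow the correct route. Those that continue determine the tract's angle, length and leading edge, so all three can remain normal. What changes is its thickness after the turn.

The primary score for stalling is therefore:

**Width ratio = greatest width beyond the turn ÷ width at the turn**

Define landmarks, tract borders and the search region in controls, then measure across the fibers on blinded images. Score all adequate fills regardless of tectal innervation. Complete arrest at the turn scores zero, while failure to reach it is counted separately. Compare with siblings, whose ratios should approximate 1.

A reduction supports stalling when the distal tract narrows and endings cluster at the turn. It does not give the fraction stalled, and immature tracts taper naturally. Record misrouting separately, and avoid the ratio for sparse or branching projections. Evidence is limited to this choice point, so elsewhere first check that normal tracts keep their width.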